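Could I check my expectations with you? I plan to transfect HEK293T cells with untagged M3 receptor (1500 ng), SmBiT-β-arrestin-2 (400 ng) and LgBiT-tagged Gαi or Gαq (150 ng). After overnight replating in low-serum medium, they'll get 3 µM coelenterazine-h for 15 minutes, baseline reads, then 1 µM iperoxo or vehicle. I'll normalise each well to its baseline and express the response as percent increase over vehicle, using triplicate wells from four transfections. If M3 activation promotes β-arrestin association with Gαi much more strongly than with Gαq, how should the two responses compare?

Your tags could do more than report binding, since the two LgBiT fusions may accumulate to different levels despite equal DNA. That would change raw brightness, but dividing each well by its baseline and comparing it with its own vehicle control largely cancels the difference. To reverse a strong preference, Gαq would need enough basal complementation to swamp its response, or so little expression that it sat near instrument background. Neither is especially likely at your modest DNA dose with excess arrestin, and the raw baselines would flag a gross mismatch. SmBiT and LgBiT also bind each other weakly, so they are unlikely to force the association.

Among the other steps, coelenterazine-h decays and oxidises in medium, while liquid addition can disturb the signal. Both affect vehicle wells too, and low serum limits the background, so neither should favour one Gα. Iperoxo at 1 µM should fully activate M3 in both conditions.

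On your premise, you should see a clear percent increase over vehicle with LgBiT-Gαi, developing over minutes, and a much smaller or near-zero response with LgBiT-Gαq. M3's usual signalling through Gq doesn't contradict this, because you are measuring Gα proximity to β-arrestin rather than G protein activation.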